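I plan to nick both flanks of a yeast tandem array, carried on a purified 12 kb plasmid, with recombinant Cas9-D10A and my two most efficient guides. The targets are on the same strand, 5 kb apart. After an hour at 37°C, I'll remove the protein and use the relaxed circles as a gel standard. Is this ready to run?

Paired nicks usually raise fears of a double-strand break, but yours are far apart on the same strand, so the circle will hold together.

The other notable choice is full strength at both sites. Maximum drive can reduce yield when it disturbs a later step that makes the product. In living yeast, nicks break replication forks, whose repair adds repeats, and two strong nicks can add fewer than an unequal pair, possibly because the breaks interfere.

That outcome requires replication and repair, and your tube has neither. Your product is the nicked DNA itself, so efficient nicking simply leaves less supercoiled plasmid.

Go ahead with both guides. Load each onto the enzyme, incubate with the plasmid as planned, and treat with proteinase K. Run the cleaned DNA beside untreated plasmid, where the relaxed circles should migrate more slowly than the supercoiled band.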